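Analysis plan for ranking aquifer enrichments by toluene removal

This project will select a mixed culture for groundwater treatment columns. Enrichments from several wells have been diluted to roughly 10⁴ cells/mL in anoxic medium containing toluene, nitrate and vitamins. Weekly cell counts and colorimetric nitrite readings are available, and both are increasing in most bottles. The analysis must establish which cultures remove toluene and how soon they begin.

Rank the cultures by toluene loss measured with gas chromatography in replicate bottles, corrected against uninoculated controls. Until then, record growth and nitrite only as nitrate-reducing activity.

A nitrite ranking could reward whichever community uses medium additives fastest. Heavily diluted benzene enrichments can accumulate several tenths of a millimolar nitrite before hydrocarbon consumption starts, apparently by using vitamins. Whether toluene cultures do likewise is uncertain, so each enrichment will have toluene-free and vitamin-free controls.

Nitrate, nitrite and toluene will be measured in the same bottles. We will plot nitrite against nitrate consumed and test whether toluene loss begins where the slope drops below one. Comparisons between communities will be matched by degradation stage.

Assuming denitrification, accepted electrons will be calculated as 2 × nitrite formed + 5 × (nitrate consumed − nitrite formed). The excess over toluene-free controls will be compared with 36 electrons per toluene lost, allowing for biomass. No culture will be selected without measured removal, however well it grows.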